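A control that does part of a treatment's work makes the treatment look weak. Cells with poor protein quality control can die from expressing a mere fluorescent tag, so a toxic protein scored against that tag seems mild. In rats, a snug sham suture around the eye can slowly raise pressure, probably by tightening, and narrow the gap from eyes deliberately given glaucoma. Both baselines have moved towards the treated result. Consider a worked case.

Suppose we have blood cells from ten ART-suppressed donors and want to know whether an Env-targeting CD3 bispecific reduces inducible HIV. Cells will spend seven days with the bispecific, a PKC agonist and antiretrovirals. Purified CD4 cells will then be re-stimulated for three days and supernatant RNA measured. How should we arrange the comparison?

Any matched control here must itself receive a strong intervention, and whatever that removes is unavailable for the treatment to remove. Like the tag or suture, the agonist can shift the baseline. In some donors it lowers the second response, perhaps by depleting or desensitizing cells, so a working bispecific may appear useless.

Unlike a suture, it cannot simply be slackened, because the assay needs its activity. Measure its effect in every donor, using replicate cultures of vehicle, agonist alone, agonist plus irrelevant bispecific, and agonist plus active bispecific. Before examining the last, flag donors whose agonist-only RNA falls below vehicle by more than replicate variation. Compare the two bispecifics, report everyone, and call null results in flagged donors inconclusive.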